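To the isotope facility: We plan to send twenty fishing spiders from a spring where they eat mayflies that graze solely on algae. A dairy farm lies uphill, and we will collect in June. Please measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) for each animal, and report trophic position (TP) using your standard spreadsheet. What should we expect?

Manure could raise baseline δ15N, but you are comparing two amino acids within each animal, which cancels a shared shift.

Our concern is that the spreadsheet applies one conversion factor to everything, and such factors misread subjects unlike those used to set them. Microscopists meet this when enlarging trypanosomes in swelling gels: surface microtubules end up farther apart than the gel's expansion predicts, probably because different structures swell differently.

Our factor is 7.64‰ of Glx−Phe widening per feeding step. It would put your spiders near 2.25 instead of 3, hiding most of a link.

On the limited evidence available, spiders add only about 1.9‰. We therefore suggest counting their step separately:

TP = 2 + (δ15N_Glx − δ15N_Phe − 3.4 − 1.89)/7.64

The 3.4‰ is the difference in algae. Please include some mayflies, which we will score conventionally, so that we can check that the spiders sit about one level higher.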